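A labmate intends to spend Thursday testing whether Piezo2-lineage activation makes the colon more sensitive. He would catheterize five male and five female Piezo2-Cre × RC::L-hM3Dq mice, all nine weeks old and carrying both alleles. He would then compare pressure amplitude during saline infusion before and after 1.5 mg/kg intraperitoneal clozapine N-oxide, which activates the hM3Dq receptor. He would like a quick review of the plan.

He must not dose the females. In young adults of this cross, that dose kills females while males tolerate it, and even amounts just above about 0.01 mg/kg cause labored breathing in females. His males can go ahead.

To compare sexes, he should inject retrograde Cre-dependent hM3Dq virus into the colonic wall of mice carrying only Piezo2-Cre, wait two months, and give 2 mg/kg while watching breathing. This avoids the respiratory distress but detectably sensitizes only males, so he should keep males as positive controls and verify expression in the females.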